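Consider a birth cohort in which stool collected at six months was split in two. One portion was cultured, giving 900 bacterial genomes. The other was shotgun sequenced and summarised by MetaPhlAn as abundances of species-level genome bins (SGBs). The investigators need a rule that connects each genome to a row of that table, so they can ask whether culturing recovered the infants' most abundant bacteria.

Most people would first give genome g the label A(g), its best FastANI match among the release's SGB centroids, with identity above 94% and aligned fraction above 30%.

Now consider how the table arose. The organism's DNA became reads, and reads matching marker genes were credited to an SGB, which we call M(g). The abundance we need therefore sits in row M(g). Nothing forces A(g) to equal M(g), because overall similarity does not dictate marker content. Close relatives share markers, so a whole bin can be displaced together, however strong its matches.

We must therefore measure M in every bin. Simulate tenfold reads from a few random members, separately and at the cohort's read length, and profile them with the cohort's software version, database and settings. The rule for joining follows.

- Where M equals A, retain A.
- Where all tested members share another M, assign it to the whole bin.
- Where M varies, profile and label every member individually.

Since M does not require A, also profile every genome that failed the cutoff and use M. Exclude genomes lacking both.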